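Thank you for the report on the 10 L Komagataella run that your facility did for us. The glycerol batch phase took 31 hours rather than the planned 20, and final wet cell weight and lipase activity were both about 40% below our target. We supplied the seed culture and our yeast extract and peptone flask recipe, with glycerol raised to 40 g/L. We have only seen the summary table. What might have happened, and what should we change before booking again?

My first suspect is that the flask recipe couldn't support the extra glycerol, though confirming that needs the run logs. Request the oxygen, agitation, pH and feed traces, plus residual glycerol.

1. Nutrient limitation would show as growth slowing and oxygen uptake levelling off despite ample oxygen and glycerol. Yeast extract and peptone may supply too little trace metal for the extra carbon. Switch to basal salts with 4.35 mL/L PTM1 and ammonia for pH control, or add 13.4 g/L yeast nitrogen base and 0.4 mg/L biotin to your recipe.
2. A weak seed would give a long lag, then normal growth. Supply 5 to 10% by volume of fresh, actively growing culture.
3. Oxygen or pH trouble would show directly in the traces. Specify oxygen above 20% and pH 5 to 6.

Lipase fell in proportion to biomass, so expression was probably fine. Before rebooking, compare original and supplemented recipes in buffered, baffled flasks at 40 g/L glycerol, including one with only PTM1 added to check for a metal shortage.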